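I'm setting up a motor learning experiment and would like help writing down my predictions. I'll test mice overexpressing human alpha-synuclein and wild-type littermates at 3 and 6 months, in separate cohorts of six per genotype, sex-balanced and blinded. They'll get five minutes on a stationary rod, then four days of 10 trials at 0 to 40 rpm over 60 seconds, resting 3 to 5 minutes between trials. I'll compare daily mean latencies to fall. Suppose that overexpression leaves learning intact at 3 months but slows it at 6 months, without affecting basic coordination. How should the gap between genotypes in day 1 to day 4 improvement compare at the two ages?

The quantity of interest is each mouse's day 4 mean latency minus its day 1 mean, with the genotype gap defined as wild-type improvement minus transgenic improvement. With basic coordination intact, the genotypes should begin their first trials at similar latencies.

Body weight could matter, since heavier mice tend to fall sooner and some alpha-synuclein lines become lighter with age. However, weight mainly shifts performance on all days and changes little over four days, so most of its effect subtracts out of an improvement score. To erase or mimic the predicted gap, a difference of a few grams would have to alter the gain from practice substantially, which is unlikely. Recording weights is sufficient.

A second possibility is that the score misses a difference in learning rate. The day 1 mean already includes ten trials of learning, and if both genotypes reached the same plateau by day 4, slower learners could show equal or even greater improvement. That requires learning to be largely complete early, even in the impaired mice. This ramp is demanding, reaching 40 rpm in a minute, so few mice should hit the 60-second ceiling, and gains on accelerating rods usually continue across days. Full catch-up is therefore the less likely outcome, and the trial-by-trial curves would reveal it.

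The prediction is a gap near zero at 3 months and a larger, positive gap at 6 months, when transgenic mice should improve less than their littermates and finish with shorter day 4 latencies. The corresponding test is the age by genotype interaction on improvement, or age by genotype by day on the daily means. The supposition sets the direction but not the size, and a modest gap could be hard to resolve with six mice per group.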